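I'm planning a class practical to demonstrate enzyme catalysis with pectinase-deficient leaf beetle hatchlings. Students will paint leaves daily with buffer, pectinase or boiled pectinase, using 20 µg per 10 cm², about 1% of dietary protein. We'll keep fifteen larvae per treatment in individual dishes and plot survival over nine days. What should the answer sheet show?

Notice that one of your negative controls adds material and the other doesn't. A treatment stripped of its active feature can still act through what remains. Plant stems shaken in solvent, for instance, sometimes yield shoots with doubled chromosomes when the doubling drug is left out, possibly because handling stresses them.

What remains after boiling is protein lying in the open. Your larvae have trouble reaching the protein inside leaf cells, so that 1% is probably a substantial addition to their usable food. Students expecting identical controls would decide that boiling had failed, or credit the entire rescue to catalysis.

The sheet should show boiled enzyme partly rescuing survival. Pencil in roughly 40% for buffer, 90% for active enzyme and, as a planning guess, 65% for boiled. Fifteen larvae won't reliably resolve those gaps, so pool classes to reach about 60 per treatment. Check that the boiled stock is inactive, and add an equal mass of serum albumin as a fourth treatment. Have students read albumin minus buffer as the protein effect, and active minus boiled as catalysis.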